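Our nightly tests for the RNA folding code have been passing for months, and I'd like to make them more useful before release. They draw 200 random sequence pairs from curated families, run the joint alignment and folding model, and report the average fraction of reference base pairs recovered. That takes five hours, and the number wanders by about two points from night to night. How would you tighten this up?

Freeze the test set. Drawing new pairs each night probably explains the whole wobble: with a per-pair standard deviation of 20 points, the mean of 200 has a standard error of about 1.4. With fixed inputs and seeds, you can compare each pair's score, alignment and structure against stored results and flag any change beyond numerical tolerance. Run the same commit twice first. If the results differ, look at threading, tie-breaking and uninitialised memory.

Next, report precision and F1 alongside recovery, since your current measure doesn't penalise extra wrong pairs. Balance the set across families and identity ranges, report those groups separately, and keep it independent of the training data. Add single-sequence folding as a baseline so you can see whether the second sequence actually helps.

If your model is a pairwise stochastic grammar, also fold sequences against themselves and compare with its single-sequence version, trained on the same structures. Recovery should barely change, so a large loss suggests a bug. Precision may fall even with correct code, probably because training on diverged homologs teaches the model that conserved bases tend to pair, and identical inputs are conserved everywhere. Track predicted pairs per reference pair to spot this overcalling.

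Accuracy can survive quite serious bugs, so I'd put most of the effort into small exact tests on every commit. For sequences of six to eight bases, enumerate all alignments and structures and check the optimum and total against the dynamic programming. Check that rescoring a traceback reproduces its reported score, that each base's pairing probabilities sum to at most one, and that swapping the inputs preserves the score if the model is symmetric. Include identical sequences, ambiguous bases, empty input and very unequal lengths. If you use banding, confirm that a fully open band matches the unrestricted calculation.

For the nightly run, 30 to 50 mostly short pairs should do, with runtime and memory logged. Cost climbs so steeply with length that a few long pairs probably consume much of your five hours. Run the full benchmark weekly and before release, and keep a small random draw, with its seed logged, to catch crashes.

Finally, break the code deliberately with an off-by-one index or a dropped recursion case. Anything that still passes shows you which test to write next.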